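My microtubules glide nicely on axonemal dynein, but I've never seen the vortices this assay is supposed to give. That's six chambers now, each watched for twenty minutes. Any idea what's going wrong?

My best bet is too few microtubules on the surface. Vortices emerge from repeated aligning collisions, so a density that is ideal for tracking is usually far too low. I'd consider these causes, in order:

- If microtubules seldom meet, try three and ten times your current concentration, aiming for a crowded carpet. Labelling only a small fraction of them keeps the image readable.
- Your field may be too small. These vortices can be about 400 µm across and look like gently curving streams at high magnification, so use a 10x objective or tile a millimetre or two.
- If microtubules meet but cross without aligning, check their length and the motor coverage. Aim for roughly 15 µm, pipette with cut tips, and try a dynein concentration series.
- If streams are just appearing at twenty minutes, seal the chamber, add ATP regeneration and watch for an hour.

Run the microtubule series first, imaging at low magnification every five minutes, with one brief close look at collisions in each chamber. That checks all four in a session.

If you get dense streams that never curl, check which dynein you have. The classic vortices used Chlamydomonas inner arm dynein c, and other species or mixtures may not give the same gently curving paths, so purified dynein c would be my fallback.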